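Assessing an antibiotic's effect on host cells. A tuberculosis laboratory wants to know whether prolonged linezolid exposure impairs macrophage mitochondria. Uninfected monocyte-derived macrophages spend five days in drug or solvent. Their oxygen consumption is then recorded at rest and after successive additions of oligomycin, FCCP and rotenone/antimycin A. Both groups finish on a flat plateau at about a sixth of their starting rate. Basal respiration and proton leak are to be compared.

The conventional calculation suits this experiment. It assumes that the oxygen consumption remaining after rotenone/antimycin A represents a background present throughout the run. That assumption can fail in macrophages carrying several mycobacteria each, where FCCP followed by the inhibitors can raise the final rate, probably through an oxidative burst. Basal respiration and leak then come out too low, or negative, unless the background is measured in matched wells without FCCP.

These macrophages, however, have encountered only an antibiotic or its solvent. There is no infection to prime such a response, and the low closing plateau is what ordinary inhibition looks like. No additional wells are called for.

Normalize the rates to cell number and take each well's lowest reading after rotenone/antimycin A as its background. Basal respiration equals the last resting reading minus that background. Proton leak equals the lowest reading after oligomycin minus the same background, and the difference between the two parameters is ATP-linked respiration. Average the replicate wells, then compare linezolid with solvent within each donor.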